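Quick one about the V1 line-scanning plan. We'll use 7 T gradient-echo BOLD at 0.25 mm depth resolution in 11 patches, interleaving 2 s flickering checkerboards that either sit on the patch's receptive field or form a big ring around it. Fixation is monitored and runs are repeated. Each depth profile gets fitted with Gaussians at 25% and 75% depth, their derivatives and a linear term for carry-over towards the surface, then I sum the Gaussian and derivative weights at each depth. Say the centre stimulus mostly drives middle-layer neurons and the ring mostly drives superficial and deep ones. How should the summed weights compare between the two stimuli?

The linear term is the part that catches my eye, because venous carry-over isn't really a straight line. Blood drains towards the pia from wherever the activity is, so a middle-layer response produces a bump with a raised shoulder above it. Some of that shoulder will survive the linear correction and load onto your superficial Gaussian.

Could that create or reverse the difference you're after? Both stimuli are measured in the same patch, through the same veins, and drainage runs one way. Middle-layer activity can't drain into the deep layers, so the deep comparison is well protected. Superficially, the centre stimulus gains some borrowed signal, but the ring has its own local response there, plus carry-over from its deep response. The linear term absorbs much of the rise in both. To reverse the ordering, the centre's leftover shoulder would have to exceed the ring's actual superficial peak, which would take a much larger centre response. With broadly comparable responses, I'd expect it only to narrow that gap. Nor would drainage readily turn one middle peak into two peaks with a dip between them.

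So the summed weights should be larger for the ring than for the centre stimulus at both 25% and 75% depth. Cortex about 2 to 2.5 mm thick gives you roughly eight to ten samples, with the two Gaussians about a millimetre apart, which is enough to distinguish those shapes. The ring's two peaks line up with your regressors and should give clearly positive weights. The centre's peak falls between them, so it should give smaller sums, though not necessarily zero, since the Gaussian tails and derivatives will pick up some of it. The raw profiles may both climb towards the surface, with the ring's two humps and the centre's single hump riding on that slope.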